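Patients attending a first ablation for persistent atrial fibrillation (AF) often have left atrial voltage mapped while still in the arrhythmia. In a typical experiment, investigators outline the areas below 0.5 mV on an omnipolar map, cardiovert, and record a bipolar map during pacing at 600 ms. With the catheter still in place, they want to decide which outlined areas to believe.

**1. Add a map paced at 250 ms before judging any area. Why does this matter most?**

Slow pacing lets rate-sensitive muscle recover its voltage, so a real abnormality can vanish just as an artefact would. Expect most vanished areas, roughly nine in ten, to return at the faster rate. The evidence for that proportion is still slim, so tally your own.

**2. How are the maps compared?**

Hold the catheter, settings, pacing site and sampling density constant. Require 1:1 capture, and pause for any fall in blood pressure. Match points within 3 mm, using 0.5 mV as the threshold everywhere. Outlined areas that persist at 600 ms are fixed. Those that return only at 250 ms are functional, and those found on neither paced map are unconfirmed. The first two classes both count as reproduced, though neither is thereby an ablation target.

**3. What if the fast map cannot be obtained?**

Areas that were normal at 600 ms must be reported as indeterminate, because they were never tested near the rate at which they appeared.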